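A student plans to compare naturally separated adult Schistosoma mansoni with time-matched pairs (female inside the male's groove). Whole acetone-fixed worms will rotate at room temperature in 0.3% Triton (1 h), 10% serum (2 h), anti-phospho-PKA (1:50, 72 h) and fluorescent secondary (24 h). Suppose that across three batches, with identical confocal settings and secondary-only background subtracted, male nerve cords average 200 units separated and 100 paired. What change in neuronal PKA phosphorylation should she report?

She should report roughly twofold higher PKA phosphorylation, measured as phospho-PKA immunofluorescence, in the nerve cords of separated males than in paired males.

Could separated worms simply admit more antibody? Pairing would have to restrict access enough to halve the signal. That might be plausible for the enclosed female, but she is measuring the male, whose outer surface is exposed in both groups. Acetone and Triton permeabilize both alike, and 72 hours of rotation in primary antibody, followed by 24 in secondary, gives ample time to cross a few hundred micrometres of tissue at most. With matched imaging, background subtraction and three batches, the 200 versus 100 comparison stands.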